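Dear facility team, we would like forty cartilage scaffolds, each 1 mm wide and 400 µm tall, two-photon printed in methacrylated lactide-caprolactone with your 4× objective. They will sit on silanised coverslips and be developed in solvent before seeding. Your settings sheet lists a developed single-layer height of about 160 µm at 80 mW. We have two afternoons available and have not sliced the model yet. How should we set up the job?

Thank you for the details. The only vertical measurement you have describes a layer standing alone, whereas your scaffold depends on the connections between layers. The outline of a cured region doesn't tell you how much of it can bear a load. If its fringes are poorly cured, pieces joined there can distort or part during washing.

That is probably what happens with the long voxels of this objective. Slicing just under 160 µm would look sound on screen, yet give you short, warped or missing scaffolds. With this resin the usable spacing is only about a fifth of what a single layer suggests, and extra power or a slower scan won't close the gap.

Please give the start of your first afternoon to test blocks, 100 µm square and 400 µm tall, using your coverslips and production line spacing. Vary layer spacing from 10 to 100 µm in 10 µm steps, against power, at several speeds. Develop them exactly as you will the scaffolds, and image them from the side.

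We will take the widest spacing that consistently gives intact blocks close to 400 µm, then raise the speed to fit your booking. Expect something near 30 µm at 80 mW and 150 mm/s, with lines 2 µm apart.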